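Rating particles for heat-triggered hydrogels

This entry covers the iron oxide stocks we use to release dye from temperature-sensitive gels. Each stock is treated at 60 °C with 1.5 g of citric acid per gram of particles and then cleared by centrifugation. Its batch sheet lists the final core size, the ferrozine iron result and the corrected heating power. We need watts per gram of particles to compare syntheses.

1. Measure each finished stock's magnetic mass, because citric etching can leave about half the assayed iron in forms that barely heat. Sweep a frozen aliquot to 5 T, subtract the diamagnetic background and extrapolate the high-field line to its zero-field moment, m₀.
2. Calculate oxide concentration as c = m₀/(σ × aliquot volume). Small cores magnetize less than bulk, so use σ ≈ 50 A·m²/kg for 7–8 nm.
3. Divide power by c × heated volume, in grams, to count only working particles.
4. Cross-check 0.70c/(total iron concentration), which should approach one for citrate-free controls.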